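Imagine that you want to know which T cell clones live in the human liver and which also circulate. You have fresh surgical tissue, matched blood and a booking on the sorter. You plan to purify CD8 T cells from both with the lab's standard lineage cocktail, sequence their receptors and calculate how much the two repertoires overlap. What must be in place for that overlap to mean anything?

You can only sequence what you sort, so take CD14 out of that cocktail and give it its own colour. Liver CD8 cells can carry CD14, probably borrowed from myeloid cells, and those cells are rich in residency markers. Discard them and you may lose the very clones you came for. Collect all live, single CD3-positive, CD8-positive lymphocytes, checking that the CD14-positive ones have normal size and receptor staining. They may be under a tenth of the total or approach half. Laboratories disagree, so measure that share in each donor.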